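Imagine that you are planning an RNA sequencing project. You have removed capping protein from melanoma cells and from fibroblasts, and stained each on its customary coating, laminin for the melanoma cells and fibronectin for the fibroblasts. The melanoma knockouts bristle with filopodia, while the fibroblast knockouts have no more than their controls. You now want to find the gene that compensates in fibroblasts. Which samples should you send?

Those images arise from cells responding to a mutation and a surface together. Fibronectin can load knockout fibroblasts with stress fibers and focal adhesions while concealing their capacity to make filopodia. There may be no compensating gene to find.

So before you sequence anything, put control fibroblasts and two knockout clones on plain glass, poly-L-lysine and fibronectin, with matched serum. Work out knockout minus control filopodia counts on each, filming to exclude retraction fibers. If a surplus emerges where attachment is weak, your project should be asking how adhesion suppresses it.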